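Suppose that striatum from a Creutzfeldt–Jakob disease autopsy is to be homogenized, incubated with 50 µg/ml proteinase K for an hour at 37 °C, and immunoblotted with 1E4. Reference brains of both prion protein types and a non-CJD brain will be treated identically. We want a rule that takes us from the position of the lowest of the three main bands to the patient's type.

Begin with what the enzyme leaves behind. It destroys normal prion protein and trims the resistant abnormal form to a core. That core carries two, one or no sugar chains, producing three bands. The lowest has no sugar, so its position reflects the core's length. The two types are trimmed at different places, leaving about 21 kDa for type 1 and 19 kDa for type 2.

To reason backward from size to type, we need each size to point to one type only. This fails for 1E4 at 5–10 µg/ml, where a band near 19 kDa can also come from type 1 or from protease-sensitive abnormal protein. Beyond 25 µg/ml, however, type 1 is dominated by its 21 kDa band and the sensitive material fades away.

Our digest uses 50 µg/ml, so the backward inference is valid, even with 1E4. Verify that equally loaded and exposed references fall at their expected sizes and that the non-CJD lane is clear. Then apply the standard rule, taking a lone 21 kDa band as type 1 and a strong 19 kDa band as support for type 2.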